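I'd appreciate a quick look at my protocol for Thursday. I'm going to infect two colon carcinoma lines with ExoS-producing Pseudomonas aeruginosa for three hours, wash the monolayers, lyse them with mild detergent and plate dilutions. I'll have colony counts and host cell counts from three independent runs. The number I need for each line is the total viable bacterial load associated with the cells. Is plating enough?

Yes, it is. Separate inside and outside counts matter when you want to read a trypsin-protected ExoS band as surface injection, since lines that bind equally can differ several-fold in both uptake and protected effector. You want total load, so attached and internalized bacteria both belong in your number.

Wash both lines identically, lyse and plate. Multiply colonies by the dilution factor and by lysate volume over plated volume, then divide by host cells per well. Go ahead as planned, and report total cell-associated CFU per cell for each run.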